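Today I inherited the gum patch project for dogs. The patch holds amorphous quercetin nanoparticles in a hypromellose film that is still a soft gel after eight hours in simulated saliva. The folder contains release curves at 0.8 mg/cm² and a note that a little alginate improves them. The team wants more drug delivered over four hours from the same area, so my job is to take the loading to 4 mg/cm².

I cannot assume that we will get even the old amount out. Amorphous particles may supersaturate this lingering gel and precipitate drug inside it, so extra loading could lower the mass released. That is unproven for quercetin, so I will test both loadings together, compare milligrams released per square centimetre and time disintegration. If the mass drops while the medium remains unsaturated, I will move first to a faster-disintegrating matrix such as hydroxypropyl starch. Alginate and plasticizer changes can wait, since benefits at low loading need not carry over.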